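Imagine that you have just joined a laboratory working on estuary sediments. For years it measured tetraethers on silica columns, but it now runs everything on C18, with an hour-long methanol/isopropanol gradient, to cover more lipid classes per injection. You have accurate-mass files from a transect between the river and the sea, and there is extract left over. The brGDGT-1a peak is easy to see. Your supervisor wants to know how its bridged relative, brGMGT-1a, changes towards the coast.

Where would you look? Many of you will say earlier. The compound came late on silica, a bridge should make it compact, and bridged isoprenoid tetraethers do run a few minutes ahead of their partners on C18. Yet that reasoning would have you report an absence from samples that contain it.

Look immediately behind brGDGT-1a. Mark that peak at m/z 1022.010, plot 1019.994 with a 3 ppm tolerance, and examine the next minute, tail included. Expect a double peak, roughly 0.4 and 0.7 minutes behind your marker. Then survey the rest of the run. We do not know why the branched and isoprenoid families differ.

Next, fragment every candidate, because brGDGT-1b has exactly the same mass. It sheds an entire alkyl chain easily, while the bridged molecule resists. Add up both confirmed peaks and normalise to your internal standard.

The evidence for this timing is narrow, and your column may space or split the peaks differently. Check by running a known extract on both silica and C18 and comparing the distributions.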